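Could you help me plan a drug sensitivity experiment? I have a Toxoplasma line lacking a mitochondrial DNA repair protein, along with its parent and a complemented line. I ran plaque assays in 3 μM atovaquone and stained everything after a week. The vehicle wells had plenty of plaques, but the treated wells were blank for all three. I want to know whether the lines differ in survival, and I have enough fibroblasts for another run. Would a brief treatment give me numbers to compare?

Keep the treatment continuous and lengthen the incubation to about 12 days. A repair mutant can remain alive in atovaquone yet grow too slowly to make plaques within a week. A brief treatment might give you counts, but they would measure recovery after washout, which is a different property.

1. Infect confluent fibroblasts with about 500 tachyzoites per well. Prepare separate plates for vehicle, early fixation, late fixation and inspection.
2. Allow 4–5 hours for invasion without drug, then aspirate the medium and free parasites.
3. Add atovaquone or matched solvent and leave it on until fixation. Use several concentrations across 1.5–3 μM if you can. Doses far above the EC50 can still separate strains.
4. Fix the early treated set on day 5 to catch rapid growth in drug.
5. Examine the inspection plates at high magnification on days 5 and 7. Healthy vacuoles clustered in uncleared monolayer mean that survivors need longer. Do not move the scoring plates.
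6. Fix the vehicle plates while their plaques are distinct, usually on days 5–7.
7. Fix the late treated plates for all three lines together at about day 12, keeping a spare well alive. Use methanol and crystal violet throughout.
8. Count under a stereomicroscope, including small plaques. Calculate each line's survival as 100 × treated plaques / vehicle plaques, and report both fixation days.

Abundant early plaques suggest resistance, whereas exclusively late ones suggest tolerance. Retest parasites from the live well. High survival with the same delay argues for tolerance throughout the population rather than rare mutants. Run an unrelated drug, such as pyrimethamine, for the same extended period to check specificity. Complementation may rescue only partly because old mitochondrial DNA damage can persist.

Day 12 comes from a single mutant lineage, so confirm it with your inspection plates. Late plaques also leave open whether the parasites replicated slowly or paused until the drug decayed.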